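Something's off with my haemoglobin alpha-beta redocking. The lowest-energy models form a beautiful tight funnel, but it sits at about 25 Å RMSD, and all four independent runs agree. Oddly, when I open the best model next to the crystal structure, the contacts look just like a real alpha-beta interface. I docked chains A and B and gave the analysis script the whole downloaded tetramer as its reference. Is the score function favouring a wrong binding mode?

Probably not. My bet is that the script is comparing your dimer with the wrong chains of the tetramer. Haemoglobin has two copies of each subunit, so a correct pose measured against the other beta chain can give a tight funnel at a large RMSD.

Make a reference containing only chains A and B, with the same order and numbering as your models, and recalculate the RMSDs. There's no need to redock. Also run the undocked crystal A and B pair through your original analysis. It should give zero, so a result near 25 Å confirms a mapping error.

If the funnel stays put with the trimmed reference, you may have found the other real interface. Each alpha touches both betas, through the extensive alpha1-beta1 contact and the smaller alpha1-beta2 sliding contact. Superpose your best model on alpha chain A and see whether its beta lands on B or D, assuming the usual labelling. Landing on D means a real contact, though alpha1-beta1 should normally win. DockQ with explicit chain mappings will quantify both.

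Only if it matches neither would I suspect the scoring. In that case, check that the haems were retained, since empty pockets make attractive false sites, and refine the crystal dimer identically. If it scores better than your models, you need more sampling, and if it scores worse, the function really does favour a wrong pose.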